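Dear student,

A psychologist whose test gives matching results in its two halves expects it to agree with itself next week. Yet when people are told to attend to either a large shape or its details, their bias is consistent that day and retests poorly, probably because a fleeting state affects both halves.

Someone sizing long DNA repeats can be similarly reassured by measuring one PCR product twice. A new reaction moves the peaks, perhaps because so few long molecules get copied. Both people have checked their work without repeating the part that changes the result. I thought of them on reading your plan.

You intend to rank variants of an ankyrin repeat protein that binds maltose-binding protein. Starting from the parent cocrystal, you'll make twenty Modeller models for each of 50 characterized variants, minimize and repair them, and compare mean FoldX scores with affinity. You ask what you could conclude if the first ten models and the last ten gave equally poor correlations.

Your halves also come from one source, and so will agree on whatever that source gets wrong. Modeller is your testing day, or your PCR tube, and the agreement might persuade you to give up on FoldX undeservedly. Simply running it again won't help, though, since a program brings the same habits to every run.

You could conclude only that FoldX on Modeller structures ranks these variants poorly, because builder and score are on trial together. In antibody work, Rosetta structures can roughly double the correlation, despite equal preparation. The support is one system, without an established cause, so treat it as a possibility for your binder. Add twenty Rosetta models for each variant and the parent, preserving template and minimization. Average the scores within each builder, compare correlations by bootstrapping over variants, and try the stronger pairing on variants you haven't used before you decide whether to keep FoldX.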